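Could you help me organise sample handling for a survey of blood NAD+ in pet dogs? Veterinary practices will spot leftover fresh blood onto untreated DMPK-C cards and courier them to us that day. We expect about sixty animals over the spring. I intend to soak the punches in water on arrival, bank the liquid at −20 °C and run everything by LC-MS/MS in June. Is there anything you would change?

The natural first move is to freeze quickly and watch for losses. Yet frozen water eluates can gain NAD+, roughly doubling, probably through surviving enzymes. A depleted dog could therefore look normal.

Elute in water containing labelled internal standard, then add two volumes of acetonitrile before the tubes enter the freezer. If possible, supply guanidinium-coated cards, which also prevent the gain.

This advice rests on limited human evidence, so measure aliquots from several dogs immediately and after your longest wait. Accept 100 × stored / initial only between 85% and 115%.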